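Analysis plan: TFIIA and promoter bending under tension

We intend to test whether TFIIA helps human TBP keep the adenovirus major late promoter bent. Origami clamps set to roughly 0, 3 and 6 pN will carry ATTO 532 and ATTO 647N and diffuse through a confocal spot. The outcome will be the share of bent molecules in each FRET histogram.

The obvious approach is to compare against protein-free clamps and score every new peak as bending. However, TBP on origami also adds density of uncertain origin at E = 0.4–0.5, which free duplexes lack and that control misses.

We will therefore first measure the free duplex alone and with each protein mixture. Provided the density is absent there and stable across forces and mixtures on origami, we will fit unbent and bent Gaussians plus a nuisance Gaussian of fixed fractional area. We will report bent/(bent + unbent), listing the middle area unassigned.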